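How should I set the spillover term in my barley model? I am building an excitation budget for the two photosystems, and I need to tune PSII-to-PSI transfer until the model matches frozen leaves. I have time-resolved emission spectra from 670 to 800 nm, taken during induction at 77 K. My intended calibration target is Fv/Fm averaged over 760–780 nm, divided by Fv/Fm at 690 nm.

That target would make your model transfer too much energy. PSII's smooth emission tail lingers as PSI fades, contaminating your window. Plot R = Fv/Fm against wavelength and take its minimum, probably around 750 nm.

Even there, a PSII share γ remains. Using your Fm spectrum, fit R = γR690 + (1 − γ)RI across 730–780 nm, setting γ = (a + bλ)/Fm(λ) and leaving a, b and the PSI-only ratio RI free. Tune the modelled spillover fraction of PSI fluorescence at Fm to (R/R690 − γ)/(1 − γ) at that minimum. Because γ is inferred, test your budget over γ = 0–0.20.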